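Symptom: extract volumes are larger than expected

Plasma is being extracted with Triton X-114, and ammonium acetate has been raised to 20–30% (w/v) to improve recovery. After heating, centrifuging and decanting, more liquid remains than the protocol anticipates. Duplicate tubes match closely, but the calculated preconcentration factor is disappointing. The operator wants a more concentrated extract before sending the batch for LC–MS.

The usual first response is to spin longer and decant more thoroughly. That will not help if the surfactant has settled between two aqueous layers, as it can at these salt levels. Pouring leaves the lower one in place, where it adds volume and later mixes salt and water into the extract. Duplicates match because both contain it.

To correct the problem, start with a fresh tube that has received no solvent.

1. Count the layers before pouring, and find the viscous band. Evidence for the layer order is limited, so rely on what your own tube shows.
2. Decant the overlying aqueous liquid.
3. If liquid lies under the band, insert a microsyringe until it reaches the bottom and remove that liquid slowly.
4. Spin again to reveal any leftover water, then measure the surfactant phase and dilute it with ethanol.
5. Recalculate preconcentration as sample volume divided by isolated surfactant volume, allowing for the dilution.

For future batches, consider 10% ammonium acetate. Recovery may be slightly lower, but with two layers and the surfactant beneath, decanting is sufficient.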